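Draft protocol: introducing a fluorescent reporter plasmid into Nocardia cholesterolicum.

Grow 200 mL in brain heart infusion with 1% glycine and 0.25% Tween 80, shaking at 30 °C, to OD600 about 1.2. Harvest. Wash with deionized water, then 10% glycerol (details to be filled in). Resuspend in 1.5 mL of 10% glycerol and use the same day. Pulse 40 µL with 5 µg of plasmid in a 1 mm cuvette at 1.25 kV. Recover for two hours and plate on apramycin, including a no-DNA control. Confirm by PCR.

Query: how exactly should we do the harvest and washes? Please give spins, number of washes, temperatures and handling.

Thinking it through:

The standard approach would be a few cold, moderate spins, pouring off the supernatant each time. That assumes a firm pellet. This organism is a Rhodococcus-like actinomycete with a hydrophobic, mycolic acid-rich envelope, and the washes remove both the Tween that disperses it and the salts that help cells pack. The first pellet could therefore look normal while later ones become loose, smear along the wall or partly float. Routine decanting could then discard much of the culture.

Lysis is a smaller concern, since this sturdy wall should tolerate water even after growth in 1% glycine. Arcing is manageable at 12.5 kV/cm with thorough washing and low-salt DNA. But will the cells I recover still be dispersed? Without Tween, waxy cells may stick together, and those inside a clump would probably see little DNA and an uneven pulse. Whether chilling helps or hurts cannot be worked out from the envelope. Experiments with this species have found that ice-cold washing can cause heavy clumping and very few transformants, while room-temperature washing gives less clumping and many more. That evidence comes from one strain and does not prove that clumping is the cause, but it is enough to choose the starting method.

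Do not ice the culture. Using settings known to be workable, harvest at 2,400 × g for 10 minutes at 15 °C. Wash three times in room-temperature sterile deionized water and once in room-temperature 10% glycerol, spinning at the same speed for the same time. About 100 mL in total per wash is reasonable for your 200 mL culture, although the volume is not established.

Remove supernatants by pipette to protect soft pellets, and inspect each resuspension, treating persistent clumps as a warning. Resuspend in 1.5 mL of 10% glycerol, and only then put the cells on ice. Pulse the 40 µL portions straight away.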